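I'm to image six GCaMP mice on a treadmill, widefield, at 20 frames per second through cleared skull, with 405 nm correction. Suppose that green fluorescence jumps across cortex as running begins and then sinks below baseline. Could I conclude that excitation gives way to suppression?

My light crosses a pigment whose amount can change during the measurement, and such changes get booked to the target. Bacteria can bleach a coloured broth as they grow, so the culture's optical density understates growth, and a sterile blank misses it.

My pigment is blood, which could exaggerate both phases. So no, not yet. Through cleared skull, even calcium-insensitive GFP can brighten quickly at running onset, perhaps as vessels constrict, and then dim slowly. Violet light is absorbed and penetrates differently, so I can't count on the correction.

I'll request GFP-only mice with the same expression pattern and surgery, process them identically, and compare each region at similar speeds. Glass windows would largely remove the fast artifact, though not the slow one. I'll call either phase neural only where it clearly exceeds the GFP trace.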